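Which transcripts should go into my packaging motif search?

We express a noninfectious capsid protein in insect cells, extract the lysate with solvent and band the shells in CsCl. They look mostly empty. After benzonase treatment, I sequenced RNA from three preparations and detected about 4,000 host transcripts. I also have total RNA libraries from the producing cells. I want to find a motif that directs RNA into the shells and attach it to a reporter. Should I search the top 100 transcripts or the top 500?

Best answer: Neither list is ready for a motif search. Cellular complexes can survive extraction, band beside shells and plausibly shield RNA from benzonase. With mostly empty shells, that RNA can dominate, so your motif might have nothing to do with packaging.

Make three parallel preparations from equal numbers of producing and capsid-free cells. Collect each mock gradient at the shell band's position, even if it looks clear, then dialyze, digest, extract and sequence identically. Total RNA cannot replace this fraction, because it does not reveal what survives purification.

Compare the counts in edgeR, keeping transcripts above 1 count per million (CPM) in at least two samples. Start by requiring shell CPM divided by mock CPM of at least eight, adjusted p below 0.01 and mean shell log2 CPM above 0.5.

Confirm candidates by RT-qPCR on equal fraction volumes, and test whether opening the shells makes them nuclease-sensitive, treating the mock likewise. Then search the survivors against similarly expressed, unenriched transcripts. Be prepared for a list too short to support any motif.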